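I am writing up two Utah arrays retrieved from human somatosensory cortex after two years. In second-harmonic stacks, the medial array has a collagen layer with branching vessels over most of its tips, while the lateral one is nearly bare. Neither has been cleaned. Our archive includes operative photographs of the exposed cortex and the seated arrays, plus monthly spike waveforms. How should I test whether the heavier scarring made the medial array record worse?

An explant carries both what grew on it and whatever came away during surgery. Normal pia can detach and cover tips that had been in cortex, and its collagen generates second-harmonic signal just as scar does. Your comparison could therefore misclassify most of the medial array, even with vessels masked.

Establish the layer's origin first. Use the placement photograph to position the electrode grid on the picture of untouched cortex. Trace the explant's vessels from the tip side, mirror the drawing, and superimpose it. Shared paths indicate original pia. The test rests on sparse visual evidence, so see whether shifted and rotated versions agree less well.

Next, review waveforms from the matched electrodes. Large spikes support cortical penetration, with pia displaced during retrieval. Include the final months, since meningeal growth can gradually lift an array. Poor signals leave the position uncertain.

Label each electrode's tissue as pial, probably fibrotic, or unresolved, remembering that a match does not exclude additional scar. Omit pia from the fibrosis scores, and run your comparison with and without unresolved electrodes.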